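Dear Tomas,

How can something work and still fail its test?

Consider drugs against Theileria, a parasite that makes white blood cells proliferate. It is convenient to watch for the cells to stop growing. Some compounds, however, deplete the parasite without slowing its host for days, perhaps because enough parasites remain. They are scored as inactive.

Or consider fungal cell fusion, measured by colonies that inherit markers from both parents. In species whose nuclei merge early, blocking that merger cuts colony numbers although the cells fuse normally, probably because they then fail to grow.

Each assay reports success only when a further step succeeds as well.

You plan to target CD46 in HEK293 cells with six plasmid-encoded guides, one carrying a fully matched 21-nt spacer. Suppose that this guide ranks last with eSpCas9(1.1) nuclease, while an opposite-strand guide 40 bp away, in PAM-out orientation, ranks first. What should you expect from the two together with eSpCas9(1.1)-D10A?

That ranking also includes a further step, and so can hide useful activity. The nick made by Cas9's HNH domain is your parasite depletion or cell fusion. Cutting the other strand with RuvC is your host arrest or colony growth, and D10A dispenses with it. This may explain why nuclease rankings mislead, although your case offers another possibility, that the strong guide carries the weak one. Predicting failure could lose you an excellent pair.

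Expect that it may work well, and could even come first, without counting on it. Neither poor nuclease cutting nor an unusual spacer length disqualifies a guide from pairing. Run this pair beside the other eligible ones with the nickase itself, three times independently, including non-targeting and single-guide controls at constant total DNA. Score day 10 knockout above background, divided by the fraction transfected on day 3. Keep the long guide unless all its pairings clearly trail.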